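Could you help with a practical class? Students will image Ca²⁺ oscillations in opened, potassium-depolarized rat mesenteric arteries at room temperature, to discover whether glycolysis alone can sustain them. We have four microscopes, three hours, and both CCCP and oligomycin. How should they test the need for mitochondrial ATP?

Your students will be judging a process by what its inhibitor does, and any additional action gets folded into that judgement. Ranolazine, for instance, should shorten mouse cardiac action potentials by blocking late sodium current, but lengthens them, probably through other currents.

With oligomycin, the complication is reactive oxygen species (ROS). Synthase block can raise them enough to suppress oscillations, copying CCCP's effect by a separate mechanism. The class could then wrongly declare glycolysis insufficient.

Labs differ on this, so have students check. Share out vehicle, 1 µM oligomycin for twenty minutes and 1 µM CCCP, each with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. Reserve one microscope for total ROS and superoxide. If antioxidant preserves oscillations despite synthase block, they have evidence against a need for mitochondrial ATP synthesis.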